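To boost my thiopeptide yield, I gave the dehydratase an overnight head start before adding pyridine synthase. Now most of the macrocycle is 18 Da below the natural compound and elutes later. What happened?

Most likely the dehydratase removed one water too many. Given all night, it can convert a Ser or Thr that normally survives into Dha or Dhb, which explains both the mass and the later elution. Ordinarily, pyridine synthase ends that opportunity by cyclizing the peptide and removing the leader that the dehydratase recognizes.

Go back to adding the enzymes together, or compare head starts of 0, 15, 30, 60 and 120 minutes. Run LC-MS on each just before adding the synthase and again afterwards. An extra water loss accumulating in the linear intermediate would confirm the explanation, and MS/MS on that intermediate is the easiest way to find the site.

If the intermediate has the right mass even after overnight incubation, suspect dehydration during workup, and avoid heat and prolonged acid or base. Water loss in the MS source doesn't fit, because that would coelute with the natural compound.

The overdehydrated batch can't practically be rescued, but keep it as a retention standard. For better yield, see what remains in your normal reaction. Underdehydrated precursor calls for more dehydratase or, in a tRNA-dependent system, more tRNA, GluRS, glutamate and ATP. Correctly dehydrated linear peptide calls for more synthase. If little of either remains, check recovery by rinsing the tube with methanol or DMSO, since thiopeptides readily precipitate and stick to plastic.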